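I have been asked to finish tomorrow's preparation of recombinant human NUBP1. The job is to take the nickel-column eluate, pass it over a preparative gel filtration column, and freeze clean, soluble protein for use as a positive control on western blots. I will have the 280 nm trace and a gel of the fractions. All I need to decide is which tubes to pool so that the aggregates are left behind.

Does it matter to me where the main peak falls? I know that NUBP1 from E. coli can run entirely as a dimer even when it has no color and next to no cluster. If I were reporting its apo size, I would have to compare chelator-treated protein with a mutant lacking the shared cysteines and then add cluster back. But I am only choosing tubes. The untreated trace shows where the very material I am going to freeze separates from aggregates, which makes it the right guide.

1. I will equilibrate a Superdex 200 column in storage buffer with fresh DTT and look up its void volume. Both monomer and dimer elute well after the void on this resin.

2. I will concentrate the eluate to no more than about 2% of the column volume, since a large load broadens the peaks. A ten-minute cold spin will remove any precipitate.

3. I will load the supernatant and collect small fractions, starting before the void.

4. I will find the main included peak and mark any void peak or leading shoulder for exclusion. A symmetrical peak near the dimer position is ordinary for this protein and gives me no reason to discard it.

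5. I will run fractions from across that peak on a reducing SDS gel to see which contain clean NUBP1.

6. I will combine those fractions, giving up the earliest ones if they overlap the shoulder, and measure the concentration.

7. I will record the elution volume and label the aliquots “NUBP1, as purified,” which describes exactly what they contain.

Nothing in this job calls for an overnight chelation. I will run the eluate untreated, pool the clean center of the main peak and freeze it tomorrow.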